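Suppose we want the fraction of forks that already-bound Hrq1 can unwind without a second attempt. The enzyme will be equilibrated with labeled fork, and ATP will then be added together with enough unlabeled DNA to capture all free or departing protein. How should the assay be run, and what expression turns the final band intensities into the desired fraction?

With an effective trap, only enzyme bound before the start makes product. If a fraction b of forks carries enzyme, and each complex finishes with probability p, the amplitude is A = bp.

When rebinding is allowed, giving Hrq1 ATP before DNA roughly doubles its short-fork yield, so both orders need comparing. Here preloading defines b, and starting with fork would add a binding step and change the question.

Therefore load DNA first, start with ATP plus trap, and report A = released strand/(released strand + intact fork), corrected for the no-enzyme blank.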